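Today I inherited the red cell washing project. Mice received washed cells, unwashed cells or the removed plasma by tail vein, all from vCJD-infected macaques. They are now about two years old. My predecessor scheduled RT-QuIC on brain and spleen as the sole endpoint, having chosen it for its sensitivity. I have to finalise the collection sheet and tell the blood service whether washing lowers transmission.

Sensitivity cannot help me if I sample the wrong place. Following intravenous blood exposure, even fit old mice can harbour abnormal prion protein (PrP) visible only in stained cord sections. Sick ones may transmit disease without showing any. Amplification can miss spinal disease, so negative RT-QuIC will not clear them. Since these presentations seem relatively commoner with plasma, my three arms could be undercounted unequally.

My sheet will require a limb and tail examination, followed by collection of brain, spleen and whole cord from everyone, including aged uninfected-blood controls. Fixed neck, chest and lumbar cord takes priority because deposits can be segmental. I will immunostain all three tissues, blot frozen brain and spleen, and grade vacuolation on coded slides.

Then I will calculate one minus the washed-to-unwashed risk ratio, with intervals, first for blot positives, next adding mice with specific deposits, and finally adding those with unexplained signs or lesions. Negatives lacking cord stay indeterminate. I cannot assume washing changes the presentation, but a benefit that fades across those counts would suggest it.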